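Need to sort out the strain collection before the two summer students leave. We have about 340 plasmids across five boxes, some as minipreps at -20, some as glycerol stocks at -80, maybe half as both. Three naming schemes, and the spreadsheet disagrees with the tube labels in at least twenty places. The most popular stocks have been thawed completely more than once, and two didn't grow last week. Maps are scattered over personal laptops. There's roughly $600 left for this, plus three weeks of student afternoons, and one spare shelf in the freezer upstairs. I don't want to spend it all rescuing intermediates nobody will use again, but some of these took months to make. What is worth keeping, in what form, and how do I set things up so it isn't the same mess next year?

Keep anything published, in active use, irreplaceable or more than about two weeks' work to remake, along with reusable parts and backbones. Give everyone two days to claim plasmids, and aim for perhaps 80 to 100 keepers. Put the rest in a dated box, untested, and discard whatever nobody requests within a year.

Each keeper should have a master glycerol stock upstairs at -80 (assuming that shelf is in a -80) and a miniprep at -20, with a separate working stock for popular ones. DNA is the better insurance because it can be retransformed. If upstairs is a -20, put the backup DNA there instead.

In week one, have the students photograph the boxes, inventory the actual tubes and collect every map into a shared folder. Start rescuing the two dead stocks immediately by transforming their minipreps. If there is no DNA, plate a generous amount of stock after an hour in SOC, or miniprep some of the dead cells and transform that.

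In week two, streak the repeatedly thawed stocks and any keepers missing a form, transforming those held only as DNA. Grow single colonies with antibiotic, then freeze in 15 to 20% glycerol and miniprep from the same culture. Spend about $400 on whole-plasmid sequencing, roughly 25 plasmids at $15 each, starting with valuable ones that have conflicting labels or heavy use. Diagnostic digests can settle simpler disputes, and the other $200 covers vials, cryolabels and preps. Leave week three for failures and checking each other's entries, and keep the originals until replacements pass.

Give every plasmid a permanent serial number, used on the lid, tube side and map file. One shared sheet should record old names, resistance, host, locations, maker and verification status. From then on, nothing enters the collection without a row and a map, stocks are scraped while frozen, and one permanent lab member signs off deposits before anyone leaves.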